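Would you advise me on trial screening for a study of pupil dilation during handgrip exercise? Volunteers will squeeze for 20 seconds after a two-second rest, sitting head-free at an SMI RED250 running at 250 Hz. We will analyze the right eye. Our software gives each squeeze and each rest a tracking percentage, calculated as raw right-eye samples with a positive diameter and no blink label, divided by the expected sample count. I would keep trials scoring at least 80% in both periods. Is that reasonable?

Your percentage comes from the raw samples of the eye you will analyze, and both blinks and zeros count against it. That makes it a direct measure of pupil coverage, so your screen is reasonable.

Trouble arises when head-free RED250 recordings are screened on the tracking ratio from SMI's BeGaze software. There, long gaps are labeled as blinks and are not counted as lost, so a nearly flawless score can accompany a trial missing around a third of one eye's data. Your calculation cannot hide such a gap. Six missing seconds in a 20-second squeeze would leave at most 3,500 of 5,000 samples, or 70%, and the trial would fail however the gap was labeled. Scoring the rest period separately protects the baseline in the same way.

Go ahead with your 80% cutoff. In the retained trials, remove zero diameters and blink samples as usual, along with 100 ms on either side of each blink. Report the exclusions and usable seconds, and compare each squeeze with its resting baseline.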